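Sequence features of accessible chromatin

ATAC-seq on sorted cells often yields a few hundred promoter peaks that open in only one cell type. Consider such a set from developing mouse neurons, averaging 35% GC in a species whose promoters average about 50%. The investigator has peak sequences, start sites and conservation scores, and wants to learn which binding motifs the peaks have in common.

Most analysts would first search against GC-matched DNA. That background makes short AT-rich sites look ordinary, so real but modestly enriched ones, including homeodomain sites, can go unreported. Run the same search against genome-wide promoters too, and pool both lists, because either background can lose motifs. Control for composition afterwards by testing each candidate for enrichment over dinucleotide-preserving shuffles, concentration near start sites, and conservation above other promoter bases. Correct for the number of motifs and favor those passing all three tests. Until tested, a motif found only against genome-wide promoters may be an artifact.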